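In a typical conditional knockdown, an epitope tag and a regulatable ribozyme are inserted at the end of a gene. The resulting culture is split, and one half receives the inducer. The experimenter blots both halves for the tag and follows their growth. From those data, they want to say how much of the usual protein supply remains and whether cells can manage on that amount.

Two events separate induced cells from wild type: editing and induction. Each can multiply expression by its own factor. Calling the parental, uninduced and induced amounts P, U and I gives

I/P = (U/P) × (I/U).

A tag blot yields only the last factor, since the parent has no tag. Obtain U/P with an antibody against the native protein, normalised for loading. If editing triples expression and induction leaves a third, the product is one, and normal growth reveals little about need. Therefore, measure abundance and growth in both lines, with and without inducer.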